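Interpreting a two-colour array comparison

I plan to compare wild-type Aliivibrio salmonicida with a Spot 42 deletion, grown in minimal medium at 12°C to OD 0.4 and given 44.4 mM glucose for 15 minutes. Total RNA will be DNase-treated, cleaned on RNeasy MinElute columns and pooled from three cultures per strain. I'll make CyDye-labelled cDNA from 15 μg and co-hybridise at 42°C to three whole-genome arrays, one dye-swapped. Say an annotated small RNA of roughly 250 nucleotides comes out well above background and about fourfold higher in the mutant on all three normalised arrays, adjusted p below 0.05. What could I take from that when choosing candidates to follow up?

Let's follow this RNA through the preparation and ask whether handling could create the difference. The columns lose RNAs below about 200 nucleotides, but at 250 ours should be largely retained, and its strong signal shows that it reached the array. Short transcripts may label less efficiently, but that applies to both strains and cancels in the ratio. We would need a fourfold strain-specific bias surviving normalisation, which is unlikely with matched processing. Co-hybridisation gives both samples the same conditions, and dye bias would have reversed on the swapped array.

Next, we have one pool per strain, so the p value describes technical consistency. Could one odd culture explain the result? It would need about tenfold expression to raise a three-culture pool fourfold, which is possible but unlikely under matched growth conditions.

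So we can take this as a good candidate, probably more abundant by roughly fourfold in the deletion strain under these glucose conditions. We should put it on the shortlist and confirm it by northern blot or strand-specific RT-qPCR in independent cultures. The array does not tell us whether Spot 42 acts on it directly, so complementation and then pairing tests would follow.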